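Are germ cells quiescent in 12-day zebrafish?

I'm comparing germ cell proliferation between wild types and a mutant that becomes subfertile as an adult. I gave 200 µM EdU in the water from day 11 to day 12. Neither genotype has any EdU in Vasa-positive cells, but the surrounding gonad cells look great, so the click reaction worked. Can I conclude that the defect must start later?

Larval germ cells can multiply without labeling in an EdU bath, even when most of their neighbors label, so your control cannot support that conclusion.

Stain stage-matched fish for Vasa plus phospho-histone H3, which bypasses uptake. You should get plenty of positives provided you use tyramide amplification and count fully stained nuclei as well as obvious mitotic figures. Compare the percentage of germ cells positive per gonad, treating it as relative.

Other people's EdU results vary, so count wild-type germ cells on days 10, 12 and 14. An increase would expose your zero as false.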